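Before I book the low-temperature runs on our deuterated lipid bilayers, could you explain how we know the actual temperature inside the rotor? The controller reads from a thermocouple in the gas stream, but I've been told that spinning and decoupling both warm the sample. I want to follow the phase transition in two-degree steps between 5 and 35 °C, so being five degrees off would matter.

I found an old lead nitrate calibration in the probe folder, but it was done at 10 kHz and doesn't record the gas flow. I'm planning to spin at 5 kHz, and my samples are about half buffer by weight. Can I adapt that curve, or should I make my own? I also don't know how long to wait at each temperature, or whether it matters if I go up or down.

Make your own calibration, using a temperature-dependent chemical shift to read the temperature inside the rotor. Frictional heating scales roughly with spinning speed squared, so yours should be about a quarter of that at 10 kHz, but the old curve also includes an unknown offset from gas flow.

1. Run lead nitrate in the same rotor type at 5 kHz, recording the gas flows and keeping them for your samples. Measure every 5 °C from 0 to 40 °C. It is toxic, so use a dedicated rotor.

2. Convert the lead-207 shift using 0.753 ppm per degree, with the shift increasing on warming. Anchor it with a static or slowly spinning measurement of the isotropic shift at a known room temperature. Methanol in a sealed insert is a good alternative, since its peak separation gives temperature directly.

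3. Check RF heating in your actual sample, because salty buffer absorbs much more than dry lead nitrate. Water moves about 0.01 ppm upfield per degree of warming against an internal reference such as DSS or the choline methyl peak. Compare it before and immediately after several minutes of your real sequence. If heating exceeds a degree, lengthen the recycle delay or reduce decoupling, which deuterium spectra often don't need.

4. Allow 20 to 30 minutes at the first temperature and about 10 per step, followed by dummy scans. Near the transition, wait until consecutive spectra agree.

5. Direction can matter, because bilayers show hysteresis. Equilibrate about 10 °C above the transition, collect on cooling, then repeat several points on warming. If they disagree, wait longer and report any gap that persists.

Accuracy of about a degree is realistic, and confining the sample to the rotor's centre reduces gradients. Cross-check against DSC on the same preparation, since chain perdeuteration lowers the transition by around 4 °C. Weigh the sealed rotor before and after, too, as water loss can raise it.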